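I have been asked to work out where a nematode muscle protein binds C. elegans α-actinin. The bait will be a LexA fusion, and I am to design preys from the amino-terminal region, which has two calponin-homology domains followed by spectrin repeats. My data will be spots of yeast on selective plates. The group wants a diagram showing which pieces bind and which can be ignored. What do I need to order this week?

My first thought is to cut between CH1, CH2 and the repeats. But then every CH2 prey would carry the same first helix, and if that held the signal down, I could mark the right region as one to ignore. Mouse βII-spectrin has this problem with paralemmin-1. With both CH domains it gives nothing, without CH1 it is weak, and without the first CH2 helix too it is strong. I can't assume that worm α-actinin gains in the same way, but an extra primer is cheap enough to order at the outset.

First I'll mark the helices on a predicted structure and check them against an alignment with spectrin. In the mouse protein the useful comparison is 169–411 against 185–411, so I need the equivalent positions in mine.

Next I'll build the ordinary domain panel plus that pair: one prey with CH2 whole and one starting just after its first helix. Both will run through the first repeat and stop at the same residue. If I changed both ends, I wouldn't know which change mattered.

Each prey then goes into yeast with the bait and, separately, with empty vector. I'll spot matched cell numbers on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole, because the plate without inhibitor may not distinguish weak from strong. I'll blot the same strains for prey levels.

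I should settle how to read this now. Growth with empty vector means I discard the cut prey. A faint band for the intact prey means I fix its expression before writing "inhibitory" on the diagram. Equal behaviour means I keep CH2 whole. If only the cut prey is strong and the bands are similar, I'll draw the map from that prey and set up a binding test with intact α-actinin, keeping the candidate even if that test is negative, since masking or extraction could hide the complex.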